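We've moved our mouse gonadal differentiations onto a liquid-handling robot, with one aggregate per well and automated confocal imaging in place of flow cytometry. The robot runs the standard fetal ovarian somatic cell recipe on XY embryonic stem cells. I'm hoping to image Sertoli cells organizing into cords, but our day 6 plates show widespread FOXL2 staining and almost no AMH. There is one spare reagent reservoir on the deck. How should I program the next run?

Use that reservoir to deliver IWR1 at a final 20 μM during the day 4 medium change. The recipe yields ovarian cells even from XY lines, and inhibiting WNT redirects them however you read the plate. Hold BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, preferably in 10% KnockOut Serum Replacement. BMP's ovarian role in embryos is no reason to remove it, as Sertoli-like cells form in its presence. Move imaging to about day 8, since day 6 is too early, and compare AMH with vehicle wells. Cord formation without host tissue remains unestablished.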